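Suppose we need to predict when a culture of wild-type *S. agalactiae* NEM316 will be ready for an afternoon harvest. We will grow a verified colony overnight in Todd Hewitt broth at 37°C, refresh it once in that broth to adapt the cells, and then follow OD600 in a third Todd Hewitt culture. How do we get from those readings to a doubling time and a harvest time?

Optical density adds together the contributions of all cells present, so a fitted rate belongs to the starting strain provided that preculture has preserved the population. That condition can fail for NEM316 in glucose and pyruvate defined medium at 0.5 mM potassium, which selects mutants of the fatty acid regulator FabT within three cultures. Equivalent passage in Todd Hewitt does not show this selection. Since our cells meet only Todd Hewitt, the standard single-population derivation applies.

During exponential growth, biomass X increases in proportion to itself, so dX/dt = μX. Integration gives X(t) = X(0)exp(μt).

Within the instrument's linear range, blanked OD is proportional to X, and therefore ln OD(t) = ln OD(0) + μt.

Setting the OD ratio to two gives a doubling time of ln(2)/μ. For any target within exponential growth, the remaining wait is ln(target OD/current OD)/μ. Going from 0.1 to 0.4 thus takes two doubling times.

Fit μ to the straight stretch of ln OD against time, and schedule the harvest from that slope.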